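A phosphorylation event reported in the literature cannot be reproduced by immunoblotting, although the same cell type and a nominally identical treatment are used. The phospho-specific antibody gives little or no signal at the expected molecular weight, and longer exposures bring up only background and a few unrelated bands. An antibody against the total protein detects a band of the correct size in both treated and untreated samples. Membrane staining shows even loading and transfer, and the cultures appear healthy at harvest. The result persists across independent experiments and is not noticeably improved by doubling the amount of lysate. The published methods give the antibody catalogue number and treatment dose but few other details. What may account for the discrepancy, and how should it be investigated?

Most likely the phosphorylation is not being induced at the moment you harvest, or is lost during lysis. Without a positive control, however, you cannot exclude the antibody.

1. The treatment may miss the peak. Try 0, 2, 5, 15, 30 and 60 minutes with fresh reagent, extending to hours for slow responses. Check confluence and serum starvation, and blot a known pathway target.
2. Phosphatases may remove the signal. Lyse directly in hot SDS buffer with minimal washing, or on ice with fresh fluoride, orthovanadate and beta-glycerophosphate.
3. Detection may be failing. Use 5% BSA/TBST, incubate overnight at 4°C, and confirm species reactivity. Polyclonal lots can differ considerably.
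4. Your cells may respond differently. Try an authenticated, low-passage, mycoplasma-free stock.

I would run the time course with direct lysis, alongside a supplier-recommended control or cells treated with calyculin A (serine/threonine) or pervanadate (tyrosine). A blank validated control implicates detection. If the control works but the pathway marker stays flat, suspect the treatment or cells. If both work, compare hot SDS with unheated lysis of the same culture (with glass beads for yeast), since hot extraction suits most sites but can occasionally lose a phospho signal despite inhibitors. If neither gives a band, immunoprecipitate the target to enrich it, or try a Phos-tag gel with the total antibody. Confirm any band with lambda phosphatase.

Meanwhile, ask the authors for their timing, lysis protocol, antibody lot and some positive lysate. If matched conditions still fail, targeted mass spectrometry can test the published claim independently.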